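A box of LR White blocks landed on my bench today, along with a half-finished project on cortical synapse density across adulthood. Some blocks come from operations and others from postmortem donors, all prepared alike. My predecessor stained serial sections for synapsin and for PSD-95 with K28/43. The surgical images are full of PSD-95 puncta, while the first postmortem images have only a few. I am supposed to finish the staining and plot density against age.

The natural first move is to add more antibody and lengthen the exposure, assuming the signal is just a little weak. Here that would probably only give me more background to count. In embedded postmortem cortex, K28/43 can fail almost completely, and the remaining dots are essentially nonspecific. Stripping the resin is unattractive too, because it damages ultrastructure.

I should change the clone first. K28/77 is my leading choice, with K28/74 and K28/37 as alternatives. They come from the same immunization but label both tissue sources.

I'll try several dilutions on 70 nm ribbons from several postmortem donors, since the evidence behind this shortlist is thin. With synapsin and an unrelated PSD-95 antibody as co-labels, and lipofuscin masked, I want puncta that cross two sections, neighbor terminals and avoid nuclei. I'll pick on both synapses found per volume and the synaptic share of all puncta.

Then I'll redo the whole collection with that clone, as the old counts cannot be rescaled. I'll plot the sources separately and check any decline with a second clone.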